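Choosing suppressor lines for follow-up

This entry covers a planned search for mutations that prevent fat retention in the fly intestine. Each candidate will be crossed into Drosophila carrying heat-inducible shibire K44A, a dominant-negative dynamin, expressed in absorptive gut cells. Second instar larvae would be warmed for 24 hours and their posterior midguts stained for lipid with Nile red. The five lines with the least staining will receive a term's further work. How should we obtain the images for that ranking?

1. Move scoring to about 6 hours. In these larvae, K44A fills most of the posterior midgut with droplets by then, yet they have nearly vanished by 24 hours, so ineffective mutations would look like suppressors.
2. Stain the starting stock at 0, 6 and 24 hours beside identically warmed controls lacking K44A. This checks your timing, which matters because the clearing is unexplained.
3. Stagger warming, so that every candidate gets equal induction.
4. Once early loading is confirmed, rank the lines at 6 hours against K44A larvae without a candidate mutation.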